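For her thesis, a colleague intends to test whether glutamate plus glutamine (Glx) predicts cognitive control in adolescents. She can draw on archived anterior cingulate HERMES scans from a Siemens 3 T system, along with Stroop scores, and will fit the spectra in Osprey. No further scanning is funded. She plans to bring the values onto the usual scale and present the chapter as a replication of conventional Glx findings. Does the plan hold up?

The replication claim does not hold up. In such data, Glx from either the sum or GABA difference spectrum does not reliably rank adolescents as conventional short-echo-time PRESS does, and changing the scale changes no ranks. PRESS would be the default primary measure in new scanning.

Since labs vary, she should search the archive for same-voxel PRESS scans and calculate each HERMES estimate's Spearman correlation with them, including confidence intervals. Convincingly strong agreement would justify using that estimate for ranking. Without it, she should write an exploratory chapter on HERMES Glx and pool nothing with PRESS values.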